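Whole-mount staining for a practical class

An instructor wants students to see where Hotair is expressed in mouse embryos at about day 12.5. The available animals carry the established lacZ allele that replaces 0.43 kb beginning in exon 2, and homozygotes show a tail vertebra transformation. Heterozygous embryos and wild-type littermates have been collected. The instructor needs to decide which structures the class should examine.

Students should examine the tail bud and genital tubercle. Reporter failure at Hotair is a concern with the near-complete replacement beginning in exon 1, which alters the vertebrae without revealing expression. These embryos carry the exon 2 allele, which preserves the first exon and intron and is known to follow the endogenous RNA.

The routine procedure therefore applies. Fix lightly, incubate in X-gal until the pattern is clear, for up to 24 hours, and compare with the wild-type littermates. Specific blue staining can be read as Hotair expression.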